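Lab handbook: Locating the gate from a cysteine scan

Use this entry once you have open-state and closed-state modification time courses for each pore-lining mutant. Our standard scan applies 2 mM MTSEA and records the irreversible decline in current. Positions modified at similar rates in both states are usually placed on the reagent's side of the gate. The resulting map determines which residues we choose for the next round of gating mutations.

1. Repeat both states at 0.1 mM. Millimolar reagent can nearly saturate modification, possibly because cysteine exposure is slow, so similar rates may conceal different accessibility.
2. Fit the time constant against inverse concentration using τ ≈ τmin × (1 + K/C). A substantial intercept, τmin, reveals saturation, and slope divided by intercept gives the half-saturating concentration, K. Fit every site, because values may differ.
3. Dilute until both rates respond and their ratio holds. Only then compare that ratio with the change in open probability and place the gate.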